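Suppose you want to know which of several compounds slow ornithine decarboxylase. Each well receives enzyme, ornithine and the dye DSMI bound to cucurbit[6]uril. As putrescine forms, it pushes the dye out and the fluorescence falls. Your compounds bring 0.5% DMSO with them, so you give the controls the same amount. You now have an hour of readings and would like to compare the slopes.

Those slopes will tell you little, because DMSO also pushes the dye out. Roughly 0.056% halves the signal, and your 0.5% leaves about a tenth. Matching the controls only makes them equally dim. Repeat the experiment with no more than about 0.005% DMSO in the wells you read. Either dissolve the compounds in water, or run the reaction separately and dilute timed samples at least 100-fold into the reporter, checking that the putrescine is still detectable. The evidence for that limit is thin, so confirm it by titrating DMSO into your own reporter.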